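A score that responds to an incidental trait will favour whichever group has more of that trait.

Proteasomes cut peptides and sometimes splice the pieces together. Short substrates yield a larger spliced share of distinct products, probably because end fragments need only one cut and feed splicing readily. Having proportionally more ends then looks like being more prone to splicing.

In calcium imaging, estimates of how strongly activity spreads between neurons fall when few cells are followed. An animal with more recorded cells can seem to have a more excitable network. In both cases, a property of the sample is credited to the process being studied.

Exercise

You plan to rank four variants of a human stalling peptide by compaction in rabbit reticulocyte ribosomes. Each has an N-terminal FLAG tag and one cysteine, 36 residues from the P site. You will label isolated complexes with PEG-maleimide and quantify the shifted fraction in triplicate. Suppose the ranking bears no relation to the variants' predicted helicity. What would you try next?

Solution

The ranking rests on absolute signals from different molecules, so any other trait that alters the signal can reorder them. The candidate here, corresponding to substrate ends or cell count, is each variant's maximum labelling outside the tunnel. For one bacterial peptide, this is about 25% in extended variants and 40–50% in the compact wild type, enough to reverse a ranking. The cause is unproven, and in mammalian ribosomes the effect is something to check before blaming the helicity predictions.

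Unlike end fragments or surplus neurons, this contribution can't be dropped from existing data. It takes new constructs. Place single cysteines every five residues from 20 to 45 in each variant, widening the range until both a protected floor and an exposed plateau appear. Express labelling as a fraction of that variant's plateau, and rank by where it crosses one half: further out means more compact. Calibrate with compact and extended references on the same rabbit ribosomes.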